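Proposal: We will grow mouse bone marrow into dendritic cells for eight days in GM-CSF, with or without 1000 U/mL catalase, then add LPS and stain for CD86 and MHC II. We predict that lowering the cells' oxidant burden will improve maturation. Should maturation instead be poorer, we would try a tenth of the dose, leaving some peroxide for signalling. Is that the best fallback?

Review: Your fallback assumes that a week of removing a substance outside cells leaves less of it inside. When cells make that substance themselves, they have time to change their output, so the internal level need not follow the external one.

Here catalase works in the medium while the marrow cells go on generating oxidants. If they respond by making more, you would blame poor maturation on a shortage when they have an excess. A lower dose might restore CD86 on either account.

In human monocyte-derived dendritic cells, a week of catalase can lower medium peroxide yet raise the intracellular oxidant signal, probably through increased production. For mouse cells this is only a suspicion, so check before changing the dose. Measure supernatant peroxide with Amplex UltraRed and peroxidase, and stain the same cultures with CellROX. Then grow both arms with vehicle or the mitochondrial antioxidant MitoQ, titrating from about 20 nM for a dimmer signal with intact viability. If oxidant loss is responsible, MitoQ should imitate or deepen catalase's effect. If excess is responsible, it should bring CD86 back.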